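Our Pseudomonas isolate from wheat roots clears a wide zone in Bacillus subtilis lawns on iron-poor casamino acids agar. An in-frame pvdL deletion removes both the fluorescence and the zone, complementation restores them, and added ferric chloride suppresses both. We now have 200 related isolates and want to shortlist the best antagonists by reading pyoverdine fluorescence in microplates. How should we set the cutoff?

A cutoff is useful only if pyoverdine predicts inhibition, so start with how your zone arises.

Write the zone as Z = f(P, X), where P is pyoverdine and X is any other inhibitor that depends on its machinery or signalling. Deleting pvdL removes both. Complementation restores both, and iron represses both. Your results would therefore look the same whether P or X did the work. If it is X, ranking by fluorescence could discard your best antagonists.

You need to vary P by itself, which makes the first two steps the most important.

1. Measure f(P, 0). Bind pyoverdine from filtered supernatant to C18, wash with water, elute with 70% acetonitrile and evaporate the solvent. Confirm purity by HPLC. On the same agar and Bacillus lawn, test doses bracketing what the isolate produces, with iron-saturated pyoverdine and solvent as controls.

2. Look for high P with low Z. Measure both in glucose minimal and casamino acids media, and check any inactive mutants for pyoverdine. Compare extracts on one assay agar so that the lawn's sensitivity stays constant. Plentiful pyoverdine without inhibition argues that it is insufficient.

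3. Locate the activity. Extract cells and supernatant from the active medium with ethyl acetate, saving the aqueous phase, which holds pyoverdine. Run reversed-phase HPLC to 100% acetonitrile, hold there, and assay every fraction beside its counterpart from the mutant.

4. Delete other candidate pathways, such as lipopeptide synthesis. A reduced but surviving zone suggests several contributors.

If realistic doses reproduce the zone and activity purifies with pyoverdine, fluorescence is a reasonable first screen. Set its cutoff by plotting zones against fluorescence for a subset of isolates. Siderophores often are the inhibitor, and how often the genetics misleads is unknown. If pure pyoverdine falls well short, however, rank the collection by inhibition itself and treat the compound as unidentified.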